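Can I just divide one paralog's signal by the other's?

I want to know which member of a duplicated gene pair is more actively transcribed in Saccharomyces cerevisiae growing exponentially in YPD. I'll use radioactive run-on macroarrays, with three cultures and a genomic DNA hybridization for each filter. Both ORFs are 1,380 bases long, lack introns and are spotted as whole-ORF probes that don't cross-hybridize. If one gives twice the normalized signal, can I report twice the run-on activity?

Best answer: Dividing DNA-normalized signals is the usual approach, and it misleads when the genes differ in length. On these yeast arrays, run-on signal falls with ORF length more steeply than Pol II ChIP signal does, so such comparisons need the difference between the two length curves subtracted within each probe design.

Your paralogs, however, have the same length and probe design. Both would receive an identical adjustment, which cancels in their ratio. Normalize to genomic DNA, average the three cultures and divide. If the ratio is two, report twice the run-on activity.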